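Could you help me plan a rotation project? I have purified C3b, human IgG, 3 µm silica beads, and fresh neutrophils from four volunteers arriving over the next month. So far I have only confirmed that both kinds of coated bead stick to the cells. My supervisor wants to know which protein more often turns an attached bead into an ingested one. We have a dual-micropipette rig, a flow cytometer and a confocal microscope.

Most people would start by handing beads to cells with the pipettes and counting successes. That can make C3b look as good as IgG, even though bound C3b beads are ingested less efficiently in suspension. Imposed contact or handling may be responsible, but the cause is unsettled. Save the rig for mechanics and proceed as follows.

1. Couple an Atto647-bearing oligonucleotide covalently to the beads. Add FITC if you want a marker of total association that escapes the quencher. Coat at matched opsonin densities, leaving some beads unopsonized.

2. Shake roughly ten beads per neutrophil in serum-free medium at 37°C, initially for 10–25 minutes. Titrate the coating so that uptake stays below its plateau, where differences disappear.

3. Move the tubes to ice and divide each in two. Add buffer to one half and the complementary oligonucleotide with BlackBerry Quencher, at 1 µM final, to the other. This darkens exposed beads. Wait ten minutes on ice and fix both.

4. Run cells and free beads through the cytometer together, with separate gates. Divide quenched by unquenched free-bead fluorescence to get r, which should be close to zero.

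5. Record the background-subtracted Atto647 mean of all neutrophils, quenched (Q) and unquenched (U). Calculate the ingested fraction as (Q/U − r)/(1 − r), which assumes that ingestion does not alter brightness. Rank the proteins within each volunteer. Avoid percent-positive cells, since one ingested bead keeps a cell positive however many remain outside.

6. Confirm bead positions by confocal microscopy.

7. For an independent check, settle cells for 30 minutes on coverslips with matched coatings. Score adhesion and spreading separately, ideally by reflection interference contrast, and count cells that never begin spreading.

If you later compare with the rig, match bead size, temperature, antibody source and cell isolation. Your ranking may not extend to microbes, which can supply additional stimuli.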